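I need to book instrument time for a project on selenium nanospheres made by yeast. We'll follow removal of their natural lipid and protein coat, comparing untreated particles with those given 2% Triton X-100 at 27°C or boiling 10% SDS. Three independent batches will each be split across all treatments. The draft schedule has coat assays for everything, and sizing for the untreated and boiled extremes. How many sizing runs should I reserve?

Batch variation won't be confused with treatment, since every batch supplies every condition.

The word "extremes" bothers me more. It assumes that a sample in the middle for material lost must also be in the middle for size. But if only certain molecules in a coat prevent sticking, a small selective loss can outweigh a large one.

The unsized Triton sample could then lie outside my supposed limits. Finding its coat largely present, I'd describe it as nearly native when it might be the most aggregated of all.

Bacterial selenium spheres can behave this way: Triton removes less of their lipid-rich cap than boiling SDS, yet can enlarge them more. After SDS, their diameter may stay level or rise with cap loss, even in one strain, and the discrepancy is unexplained. Those findings aren't uniform across labs, and for yeast I can only suspect the same, so the booking has to allow a direct test.

Three conditions from three batches, in triplicate, make 27 runs, each covering diameter, polydispersity and zeta potential after two water washes. I'll also reserve electron microscopy for all three conditions, with time for several fields apiece. Lipid, protein and carbohydrate per milligram of dry particles will be measured on all nine preparations, and analysed separately from aggregation.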